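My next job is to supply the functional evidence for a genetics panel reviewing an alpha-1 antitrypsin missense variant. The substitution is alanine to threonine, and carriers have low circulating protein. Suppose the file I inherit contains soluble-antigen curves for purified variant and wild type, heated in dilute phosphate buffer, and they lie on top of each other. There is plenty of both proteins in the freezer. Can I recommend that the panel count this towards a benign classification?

All I could write from those curves is that the proteins match in that buffer. Aggregation depends on the medium, and the carriers' low levels still need explaining.

I know that another serpin variant, yeast-expressed Arg378Cys C1-inhibitor, looks normal in buffer yet is less heat-stable than wild type in 30% Ficoll. Mine is a different protein and gains no cysteine, so I can't assume it behaves that way. Still, antitrypsin is prone to aggregation and there is clinical evidence of a defect. Twice the samples is cheap compared with a mistaken benign call.

I'll thaw both proteins and set each to 250 μg/ml in phosphate-buffered saline plus 0.1% polyethylene glycol, once with 30% Ficoll and once without. Portions will spend two hours at a series of temperatures while their counterparts stay at 4 °C. Ficoll slows sedimentation and could disturb the ELISA, so I'll try levelling its concentration across all tubes before the 20-minute spin at 10,000 × g. Then I'll measure soluble antigen as a fraction of each cold counterpart. The comparison I care about is variant against wild type in the same medium.

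If they part only in Ficoll, I'll want native PAGE to agree, and I'll carry both media forward. Crowding would be one possible reason, and Ficoll's chemistry another. Before suggesting either, I'd check for cross-linking on a non-reducing gel and try dextran and sucrose. A gap with dextran but not sucrose would favour crowding, whereas one limited to Ficoll or repeated in sucrose would suggest a solute effect. Neither would prove a defect in liver cells.

If they match in both media, I still can't call the variant harmless. I'd return to buffer for routine work and request secretion and elastase-inhibition assays at 37 °C.

I'll advise the panel against counting the existing curves as benign evidence, and schedule the paired experiment.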